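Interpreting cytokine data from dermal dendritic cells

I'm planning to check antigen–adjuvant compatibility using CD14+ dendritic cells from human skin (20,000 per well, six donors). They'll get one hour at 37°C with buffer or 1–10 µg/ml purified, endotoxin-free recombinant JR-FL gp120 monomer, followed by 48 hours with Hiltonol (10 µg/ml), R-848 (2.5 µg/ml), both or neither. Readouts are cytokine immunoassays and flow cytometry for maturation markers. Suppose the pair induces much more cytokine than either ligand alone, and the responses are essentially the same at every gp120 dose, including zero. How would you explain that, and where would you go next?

The two ligands engage complementary pathways. Hiltonol is stabilized poly(I:C), sensed by TLR3 through TRIF and by MDA5 through MAVS. R-848 acts on TLR7/8, mainly TLR8 in these cells, through MyD88. Together they combine strong NF-κB activation with IRF activation and type I interferon feedback. Cytokines such as IL-12p70 depend on both inputs, so the pair can give far more than either alone.

A flat gp120 dose response raises the question of whether the protein was simply inactive. For that to mislead you, the stock would have to be badly damaged, and intact monomer would have to suppress this response appreciably. Neither seems likely. Purified gp120 is a fairly stable protein, and its binding to lectins such as DC-SIGN depends largely on glycans, which survive imperfect folding. Your doses are roughly 8–80 nM, a reasonable range for receptor binding, and the protein gets an hour's head start. There is also little reason to expect a soluble monomer, which cross-links receptors poorly, to override two strong innate stimuli. Its lack of effect needs no special explanation, and being endotoxin-free, it brings no LPS signal that could offset suppression.

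Next, compare the combination with the sum of the single-ligand responses within each donor, after subtracting background, to establish which cytokines rise more than additively. See whether CD80, CD83, CD86 and HLA-DR follow, bearing in mind that these can plateau with one ligand. Then move to function by coculturing the treated cells with naive allogeneic CD4 and CD8 T cells and measuring proliferation, IFN-γ and granzyme B, followed by gp120-specific responses in an autologous system or an immunization study.

The result means that Hiltonol and R-848 cooperate to activate these dendritic cells, and that this gp120 monomer, at up to 10 µg/ml, does not interfere. Take the antigen and both adjuvants forward into T cell priming experiments.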